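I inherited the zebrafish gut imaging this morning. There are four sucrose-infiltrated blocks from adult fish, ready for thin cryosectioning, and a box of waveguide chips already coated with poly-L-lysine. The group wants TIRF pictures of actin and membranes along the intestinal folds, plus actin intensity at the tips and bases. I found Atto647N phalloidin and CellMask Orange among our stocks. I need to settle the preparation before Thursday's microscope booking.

Normally I would put both dyes on one section, but on these chips that scatters intense spots through the actin channel. With excitation reaching only about 150 nm, surface deposits could skew my intensities. Ordering the Atto565 conjugate would be pointless, since either one gives spots with CellMask and neither does alone.

Do I need both signals in the same section? Nobody asked for fine colocalization, so neighboring sections on their own chips will do.

Both get three 10-minute PBS washes at 37 °C to remove the pickup solution. One then gets roughly 1:100 phalloidin and the other 1:2,000 CellMask, in PBS for 15 minutes at room temperature. After two 5-minute washes, I'll add 1:500 Sytox Green for 10 minutes so I can match folds by their nuclei, then wash twice and mount.

The membrane chip will glow from bound dye. I'll run light through its waveguide until that background stops falling, and only then record.

Support for all this is only qualitative, so I'll inspect the empty surface beside the gut. Spots with phalloidin alone would send me looking for another cause.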